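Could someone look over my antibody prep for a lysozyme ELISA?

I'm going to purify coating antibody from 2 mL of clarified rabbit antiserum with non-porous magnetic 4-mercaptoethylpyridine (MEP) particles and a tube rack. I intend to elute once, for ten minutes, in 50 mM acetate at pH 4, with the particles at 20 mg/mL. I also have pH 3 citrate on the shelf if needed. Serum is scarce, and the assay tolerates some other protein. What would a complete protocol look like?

The choice that matters most is acetate strength. At your particle concentration, expect a single 50 mM elution to give you under a fifth of the bound antibody. Using 0.5 M at the same pH gives about three-quarters, although purity drops from above 90% to around 75%. Laboratories report differing results, so the protocol includes a small comparison.

1. Dilute the antiserum to 10% (v/v) in 50 mM Tris-HCl, pH 8, with about 25 mg/mL particles. For you, that means 20 mL and 500 mg. Add no salt, which reduces binding.
2. Mix for ten minutes at room temperature, then wash once for 30 seconds in the same buffer.
3. Make 0.5 M acetate from roughly 0.08 M sodium acetate plus 0.42 M acetic acid, and adjust it to pH 4.
4. Take two 10 mg portions of loaded particles. Shake one in 0.5 mL of this buffer and the other in 0.5 mL of your 50 mM buffer for ten minutes.
5. Collect both eluates, read their pH and assess purity on a gel. Quantify antibody with a rabbit IgG assay, as the additional albumin in strong acetate inflates A280.
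6. If 50 mM supplies enough, use it for the rest. If it falls short and its eluate is well above pH 4, you can try titrating that slurry down. Otherwise choose 0.5 M. If neither strength works, dilute the particles further and resuspend them thoroughly.

Leave the citrate on the shelf. Going by bench experience alone, 100 mM citrate at pH 3–3.5 gains you nothing. Avoid 1 M acetate too, as elution then adds no purification and the eluate precipitates after freezing and thawing.

If you choose 0.5 M, or cannot run the comparison, shake the remaining particles in it at 20 mg/mL for ten minutes, collect, and repeat. Pool the two eluates for about 90% of the bound antibody, with no further loss of purity.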